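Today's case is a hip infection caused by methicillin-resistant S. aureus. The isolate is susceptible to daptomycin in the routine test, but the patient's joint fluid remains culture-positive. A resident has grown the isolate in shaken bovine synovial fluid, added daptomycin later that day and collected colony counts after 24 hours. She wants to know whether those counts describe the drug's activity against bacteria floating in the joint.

Aggregates keep growing in synovial fluid, so every survivor count belongs to whatever size was present when the drug arrived. An inoculum of 10^5 CFU/ml, shaken at 200 rpm and 37°C, gives 5–30 µm aggregates after roughly 6 hours. By roughly 9, you can see clumps. Both occur in infected joints, and "later that day" could mean either.

Have her repeat the experiment, beginning with a pilot. Published experience is mixed, and some setups clump within an hour or two, so she must image her own isolate, fluid lot and plates before, at and after 6 hours.

She then treats one plate once most cells occupy 5–30 µm aggregates, with no clumps showing, and another once clumps are visible. For each, she measures killing against parallel wells counted at dosing. Every count needs sonication and proteinase K first, since an intact aggregate yields just one colony.

The two sizes may respond differently, so she needs both before generalising. Neither tells her about biofilm attached to an implant.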